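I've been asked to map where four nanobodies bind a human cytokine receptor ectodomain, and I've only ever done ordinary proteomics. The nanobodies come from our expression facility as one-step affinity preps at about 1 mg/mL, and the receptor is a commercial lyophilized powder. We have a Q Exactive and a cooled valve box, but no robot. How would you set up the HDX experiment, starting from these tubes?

I'd compare receptor alone with each nanobody complex by manual labeling, but check the tubes first.

1. Run SDS-PAGE and intact mass on the nanobodies, then gel filter into PBS, since one-step preps carry contaminants and aggregates.
2. Check the receptor for carrier BSA, and buy carrier-free if needed. Allow 300 to 500 µg. Reconstitute, check it by gel filtration and confirm that each nanobody binds.
3. Map undeuterated receptor using 30 to 50 pmol, online pepsin and a ten-minute gradient near 0 °C. Include glycans in the search and aim for 85% coverage.
4. Preincubate 10 µM receptor with 20 µM nanobody (yours are about 65 µM) or matching buffer. This suits nanomolar binders, while weaker ones need more.
5. Dilute 5 µL into 45 µL of D2O buffer for 30 seconds, 5 minutes and 30 minutes, in triplicate.
6. Quench 1:1 with cold 4 M urea and 400 mM TCEP, buffered to give pH 2.5. Hold two minutes on ice, then inject, acquiring MS1 only.
7. Interleave states, run blanks and look for protection across overlapping peptides, remembering that some may be allosteric.

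If glycans hide an epitope, try PNGase F pretreatment and recheck binding. Rehearse on a cheap protein first, because consistent timing matters most without a robot.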